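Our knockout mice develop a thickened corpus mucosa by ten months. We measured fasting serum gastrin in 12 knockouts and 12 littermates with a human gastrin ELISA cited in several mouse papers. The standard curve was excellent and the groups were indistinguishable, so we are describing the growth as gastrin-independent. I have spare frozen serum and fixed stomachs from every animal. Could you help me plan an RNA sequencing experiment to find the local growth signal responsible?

The usual approach is to accept a published kit with a good curve and move on, but a human ELISA can miss even established hypergastrinaemia in mice. You could spend your sequencing budget on the effects of the hormone you thought you had excluded. Settle that first.

1. Obtain sera from about four mice known to have high gastrin, such as mutants unable to secrete acid, and four matched normal mice. This matters most. Sustained, strong proton pump inhibition can substitute if you verify acid suppression.

2. Match ages and fasting times. Put blood straight on ice, separate it cold and store serum at −80 °C. Keep unthawed study aliquots in reserve.

3. Run the controls in duplicate on your kit, with spikes and serial dilutions. Those technical checks cannot stand alone, because human spikes do not test recognition of mouse gastrin and a cross-reacting substance can dilute linearly. Dilute high serum into the normal range, since a kit that sees a huge rise might still miss a doubling.

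4. Calculate fold change as exp(mean ln positive − mean ln normal). Find the Welch confidence interval on the log scale and exponentiate its limits. Require clear separation of roughly the expected size.

5. If separation is absent or strongly compressed, treat your result as uninformative and retest with a mouse-validated radioimmunoassay. If the controls pass, compare your genotypes using the same calculation.

6. Count parietal cells per gland at matched sites in your fixed stomachs. Normal gastrin readings despite parietal cell loss warrant a second assay.

The evidence for this failure is thin and concerns one kit, so let the controls judge yours. If gastrin proves raised, design the sequencing to separate its effects from those of the knockout. If a validated measurement excludes a meaningful rise, your search for a local signal is much better founded.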